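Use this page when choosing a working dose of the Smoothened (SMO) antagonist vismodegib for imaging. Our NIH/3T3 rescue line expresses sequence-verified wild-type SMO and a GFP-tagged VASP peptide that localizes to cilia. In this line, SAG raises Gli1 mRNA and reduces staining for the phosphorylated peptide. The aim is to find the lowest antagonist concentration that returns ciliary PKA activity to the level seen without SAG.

1. Note the genotype, because mutants can separate the readouts. W622A/R632A/R633A keeps the reporter low without inducing Gli1, while A635S, built to turn the pseudosubstrate into a substrate, weakens suppression. Mutants therefore need both outcomes predicted and measured independently. This line is wild type, so run an ordinary dose curve and expect the signal to rise.
2. Apply 100 nM SAG with an antagonist dilution series for 24 hours. Include vehicle and SAG-only wells to define the range.
3. Add forskolin for 15 minutes, starting at 100 nM. Aim for an intermediate, H89-sensitive response so that changes in PKA activity remain visible.
4. Outline cilia in GFP sum projections, and subtract each channel's mean in a surrounding ring about ten pixels wide. Divide phospho-VASP by GFP to correct for peptide amount.
5. Choose the lowest dose whose biological replicate means return to the vehicle level, since that marks full reversal.
6. Inspect the control wells every time. Labs report mixed results with this assay, and the curve is meaningful only if your controls separate.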